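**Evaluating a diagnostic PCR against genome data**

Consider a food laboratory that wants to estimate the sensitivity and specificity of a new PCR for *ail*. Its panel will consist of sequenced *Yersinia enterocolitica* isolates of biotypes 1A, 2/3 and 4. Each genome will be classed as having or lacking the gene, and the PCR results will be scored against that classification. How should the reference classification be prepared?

Specificity is the number of isolates negative by both PCR and reference, divided by all reference negatives. Every carrier misclassified by the reference therefore turns a correct PCR positive into an apparent false positive.

A routine ABRicate search of VFDB, at 80% identity and 60% coverage, invites this error. With one database version, it is known to miss *ail* across entire collections of biotype 2/3, 4 and 5 carriers. Other virulence genes still appear, so the PCR would take the blame. The occasional biotype 1A carrier might be lost too.

Build the reference by annotating every assembly with Bakta 1.10.1 and extracting *ail* with a script. This extra step recovers carriers that the search omits. The search alone is acceptable only for lineages in which the unchanged pipeline detects every independently confirmed carrier you test and leaves a non-carrier negative. *Y. pseudotuberculosis* is an unsuitable control, since experience shows its *ail* is found regardless.

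Record versions, thresholds and control results, and then calculate sensitivity and specificity against the annotation calls.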